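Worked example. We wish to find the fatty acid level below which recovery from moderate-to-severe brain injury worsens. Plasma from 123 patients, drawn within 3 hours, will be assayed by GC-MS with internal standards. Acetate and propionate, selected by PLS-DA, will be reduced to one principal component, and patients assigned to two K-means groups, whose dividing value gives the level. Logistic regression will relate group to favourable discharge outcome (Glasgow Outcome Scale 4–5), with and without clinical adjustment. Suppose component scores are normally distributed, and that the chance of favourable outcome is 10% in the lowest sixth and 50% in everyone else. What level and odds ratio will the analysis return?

Start with what touches the plasma. Tubes, solvents and derivatizing reagents can contribute acetate, while acidification and drying can lose volatile acids. Internal standards correct losses and blanks reveal background. A uniform offset wouldn't change the grouping, so handling would have to vary substantially between samples to matter.

The step that does more than its intended job is K-means. It never sees outcome, and on normally distributed scores it cuts near the mean, wherever the biological threshold lies. Your true threshold is at the 17th percentile, about 0.97 standard deviations below the mean.

The lower cluster will therefore contain half the patients, of whom a third have a 10% chance of favourable outcome and two thirds have 50%. That averages about 37%, against 50% in the upper cluster.

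The analysis will return a level near the median, a component score of about zero, and an odds ratio of about 1.7 for high versus low, although the true threshold gives 9. With 123 patients, the 95% interval would be roughly 0.8 to 3.5, probably missing significance, and clinical adjustment won't repair the cut. Instead, model outcome against the continuous score with a change point or spline, and model the acids themselves if you need a concentration.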